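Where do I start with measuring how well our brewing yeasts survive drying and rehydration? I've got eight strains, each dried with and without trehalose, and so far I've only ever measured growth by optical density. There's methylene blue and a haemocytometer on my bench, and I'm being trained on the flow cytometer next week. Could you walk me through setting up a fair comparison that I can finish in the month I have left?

Use colony counts before and after drying, since optical density also counts dead cells.

1. In week one, practise on one strain. Standardise growth to stationary phase, cell density, drying and storage time.
2. In weeks two and three, run three independent batches, each containing all 16 conditions.
3. Rehydrate in ten volumes of sterile water at 30°C for 30 minutes.
4. Plate 100 µL of several tenfold dilutions on YPD in duplicate, using your haemocytometer to aim for 30 to 300 colonies. Count after two or three days at 25°C.
5. Divide counts after drying by counts before, correcting to the same original culture volume.

Keep week four for repeats. Methylene blue is a quick cross-check but tends to overestimate survival, and you won't need flow cytometry.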